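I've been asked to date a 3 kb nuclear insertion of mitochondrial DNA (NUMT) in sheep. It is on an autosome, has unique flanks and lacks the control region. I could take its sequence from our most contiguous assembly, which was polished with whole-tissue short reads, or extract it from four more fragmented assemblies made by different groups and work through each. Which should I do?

The first is tempting, but contiguity tells me about the order of sequence, and my date depends on individual bases. Those were called from a pool containing a much commoner relative of my target. Wherever reads from two such sources get mixed, the commoner may win the base call.

For me, that would mean mitochondrial bases written into the insertion, too few differences and too recent a date. The flanks would still look perfect.

Pig assemblies can show a NUMT at 98% identity when it should be near 90%, making it about five times too young, probably through just this overwriting. For sheep I have only a suspicion, and the second route tests it.

So I'll find the locus by its flanks in all four assemblies, add our own copy, and align each to one sheep mitogenome, concatenated twice. I'll record percentage identity, since five ticks for presence wouldn't validate the bases. If the values nearly match, I'll date the sequence. If one is several points higher, I'll hold the date until flank-anchored long reads or an amplicon settle it.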